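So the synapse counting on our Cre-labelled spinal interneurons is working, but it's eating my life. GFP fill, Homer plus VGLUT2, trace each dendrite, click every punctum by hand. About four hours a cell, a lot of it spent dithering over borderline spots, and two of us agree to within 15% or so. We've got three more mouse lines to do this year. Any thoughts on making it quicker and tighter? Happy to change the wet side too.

I'd switch to automatic detection with a quick human review, since fixed rules remove most of the dithering.

- Trace semi-automatically with Imaris Filaments, or SNT in Fiji if you need something free, and make a GFP mask that includes spines.
- Detect Homer in 3D with background subtraction, starting around 0.3 µm across and 0.6 µm axially. Keep spots centred in the mask and within about 0.3 µm of a VGLUT2 surface.
- Tune on a few cells you've scored by consensus, test on fresh ones, then freeze the rules. Set thresholds relative to nearby neuropil to absorb staining differences.
- Review blind, correcting only obvious errors. For borderline spots, use a written rule, such as presence in two consecutive planes.

On the wet side, crisp Homer helps most. Try two hours of postfixation, 50 to 60 µm sections and three days in primaries with 0.3% Triton. Image at roughly 70 nm pixels and 0.2 to 0.3 µm steps, and deconvolve if you can. If detection still struggles, train an ilastik classifier.

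Check that most spines in each line have clear puncta. On GRPR neurons, Homer is often faint despite bright neighbouring synapses, so it undercounts. If a line looks like that, co-inject Cre-dependent PSD95-tagRFP and GFP AAVs and count tagged puncta in doubly labelled dendrites. Extra PSD95 can alter synapses, so compare spine density with fill-only controls.

Unless you need complete maps, sample three or four 30 µm segments per cell at set distances from the soma. Under an hour per cell is a reasonable target. Recheck against a few manual counts for each new line, because fill brightness changes the mask.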